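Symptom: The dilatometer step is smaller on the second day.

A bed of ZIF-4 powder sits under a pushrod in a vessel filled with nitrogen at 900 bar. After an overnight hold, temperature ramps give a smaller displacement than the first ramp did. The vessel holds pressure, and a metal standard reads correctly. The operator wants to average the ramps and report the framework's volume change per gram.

Likely cause: Besides possible settling of the bed, the powder itself may have changed. Gas that penetrates the pores can deactivate many crystals within hours, well under published collapse limits. Some become a dense polymorph, while others are probably blocked by retained gas. Averaging would mix different materials.

Action:

1. Vent the vessel and locate the ambient-pressure transition again. Search widely, as it may be faint and tens of kelvin higher.
2. Quantify the recovered phases by diffraction on either side of that transition. Calculate f = 1 − w(dense) − w(untransformed), with each w relative to total mass.
3. Report the late ramps per total gram, and divide by f for the value per active gram. Do not apply this f to the first ramp.
4. Hold fresh portions under gas for progressively longer times, and combine only data taken after their ambient results level off. Allow roughly a day initially, although this timing rests on limited evidence.

Prevention: Use a non-penetrating liquid if you need the empty framework's properties. Do not assume evacuation resets the sample.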